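Feeding hormone precursors to stalled fly larvae is meant to reveal where their production of moulting hormone is blocked. But extra cholesterol can carry even a broadly weakened pathway through one moult, probably using leftover enzyme activity. Call that a rescue, and you blame cholesterol supply, although the larvae get no further. Clearing the first hurdle says little about the rest.

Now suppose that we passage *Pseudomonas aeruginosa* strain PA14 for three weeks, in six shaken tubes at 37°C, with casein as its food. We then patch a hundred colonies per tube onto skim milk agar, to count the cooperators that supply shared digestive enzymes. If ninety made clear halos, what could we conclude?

Notice that we would again be scoring the start of a process and crediting the finish. Anything that fails in between goes down as a success. Our single moult is the halo, which mainly shows the enzyme LasB cutting protein into peptides. Our completed development is growth on casein, which in the related strain PAO1 also takes a secreted aminopeptidase. So ninety percent could be too high, and cooperation less secure than we think.

A normal halo does not establish cooperation. In PAO1, rpoS mutants clear milk while living off their neighbours' aminopeptidase, and can reach a quarter of the population. For PA14 that is a suspicion, so test it. Replicate every isolate onto ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate as sole nitrogen source. After 24 hours at 37°C, PA14 wild type should grow and its rpoS mutant should fail. If they do, flag the isolates that fail. Then check representatives, apparent cooperators included, on casein, where a cheater grows poorly alone but gains on a cooperator from a 1:99 start.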